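When you pick lipid droplet proteins by comparing an isolated droplet fraction with control fractions, requiring enrichment can discard one of the best candidates. In the alga Lobosphaera incisa, the major lipid droplet protein is abundant in the droplet fraction but essentially unenriched over total extract, membranes and soluble protein. Yet its fluorescent fusion goes to droplets in tobacco pollen tubes, and other droplet proteins in the same preparation are clearly enriched. An enrichment filter loses this protein, and judging purity by its ratio would condemn a usable preparation. The warning sign is an abundant protein that resembles known droplet coat proteins but has ratios near one.

The cause is unknown. Contaminants may dilute its share of the droplet fraction while shed protein or leftover droplets raise its share of the controls. Alternatively, much of it may normally sit off the droplets.

1. Check the preparation using your existing counts, since an abundant coat protein does not by itself show purification. See whether other expected droplet proteins are enriched over the controls while chloroplast and cytosolic markers are depleted. If only the coat protein is flat, keep the preparation and set no cutoff from its ratio, but repeat the isolation if nothing separates.

2. Let high abundance admit a candidate by itself. One workable filter starts with proteins that have at least two peptides and appear in every droplet replicate. It then accepts any one of the following: abundance in the top 10% by length-normalized spectral counts, over tenfold enrichment against any control, detection only in droplets, over fivefold transcript induction on nitrogen starvation, or lipid-related homology. Do not require induction or a predicted hydrophobic anchor, because droplet proteins can lack either.

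3. As a first thing to try, give most test slots to abundant candidates that are also enriched or resemble known coat proteins. Less abundant candidates can fail to localize despite strong enrichment. Keep a few slots for proteins supported by abundance alone.

4. Verify each candidate as a fluorescent fusion against a neutral lipid stain. A foreign host may not reproduce native targeting, so confirm important results in your own organism.

This example of localization without enrichment is a single protein, and it resembles known coat proteins. An abundant, barely enriched protein without that resemblance can fail, so abundance earns a test rather than a place on the final list. In other species or preparations, run the check before trusting an enrichment cutoff. When an abundant, coat-like protein is flat and the other markers separate, keep the preparation and test the protein.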